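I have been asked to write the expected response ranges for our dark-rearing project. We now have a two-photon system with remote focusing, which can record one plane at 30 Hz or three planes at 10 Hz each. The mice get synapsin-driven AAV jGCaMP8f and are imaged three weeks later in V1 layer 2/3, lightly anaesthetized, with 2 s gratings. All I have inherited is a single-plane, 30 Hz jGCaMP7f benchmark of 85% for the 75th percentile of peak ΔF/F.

My first instinct is to keep 85%, since both sensors are called fast and jGCaMP8f is better for single spikes. But I am scoring grating peaks, where it gives only about 0.4 times as much at 30 Hz. My single-plane expectation is therefore about 34%. With the old figure, I would blame dark rearing for a sensor effect.

I cannot carry that factor into three-plane mode. Frames 33 ms apart already miss brief peaks, and gaps of 100 ms will miss more. That mode needs its own measured benchmark.

To see the sampling loss, I will image a narrow field at about 120 Hz and keep every fourth or twelfth frame. I will process blanks likewise, because noise raises maxima. Faster scanning may not restore the old amplitudes, since jGCaMP8f probably also builds up less during trains.

I will keep the analysis consistent, but select responsive cells by ANOVA at P < 0.01 for an evoked increase, without an amplitude floor. The factor is only a rough guide, so my final ranges will come from normally reared jGCaMP8f mice, scored individually in each mode.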